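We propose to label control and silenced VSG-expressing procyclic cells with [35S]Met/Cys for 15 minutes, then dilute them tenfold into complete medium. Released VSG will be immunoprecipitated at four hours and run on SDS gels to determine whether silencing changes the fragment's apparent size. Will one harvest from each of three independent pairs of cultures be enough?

I considered whether dilution really ends the pulse, since an activity that is merely reduced can still contribute substantially. Some lines of this type go on incorporating label for up to 30 minutes. In a rate measurement, that offsets early precursor loss and makes transport seem slow, so I would request cycloheximide unless a pilot showed it unnecessary.

To mislead, however, the extra label must enter a comparison of amounts or times. You are measuring band position. Late labeling may darken the band, but cannot change how the protein migrates.

One harvest per culture is appropriate. Keep the plain dilution and the three biological replicates, and run each pair in adjacent lanes beside size markers.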